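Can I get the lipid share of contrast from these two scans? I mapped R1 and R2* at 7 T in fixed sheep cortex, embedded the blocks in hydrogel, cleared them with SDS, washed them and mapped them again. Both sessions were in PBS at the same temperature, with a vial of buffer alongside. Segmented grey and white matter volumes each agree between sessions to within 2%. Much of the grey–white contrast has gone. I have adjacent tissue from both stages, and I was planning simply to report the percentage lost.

Yes, your planned calculation suits these blocks.

The comparison goes wrong when clearing leaves the tissue swollen. Cleared blocks can reach about three times their starting volume, and a PBS wash does not reliably bring them back. The added water dilutes whatever remains, so contrast fades by more than lipid removal explains. Such blocks need another scan after shrinking to about their original size in 47.5% 2,2′-thiodiethanol (TDE).

Your grey and white matter volumes are both within 2% of baseline, however, so there is no appreciable dilution to undo. TDE would only add its own proton signal and relaxation effects. Go ahead with the PBS data.

1. Check that the buffer vial gives similar rates in both sessions, so that you do not mistake measurement drift for a change in the tissue.
2. Draw corresponding grey and white matter regions on both sets of maps, avoiding boundaries and bubbles.
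3. For each block and session, calculate C = R(white) − R(grey), once for R1 and once for R2*.
4. Calculate the fraction lost as 1 − C(cleared)/C(baseline). Report it separately for each rate, with its spread across blocks.
5. Stain your adjacent tissue for lipid. White matter clears slowest, and any lipid left there may still be supplying contrast.
6. Compare iron in the adjacent tissue from before and after clearing. Iron can leave during the procedure, which matters especially for R2*.

Call the result the fraction of contrast removed by clearing, since it is not a pure lipid fraction. If the lipid has gone and the iron has stayed, it is reasonable to attribute the loss mainly to lipids. Include the volumes in your write-up so that readers can see why two scans were enough.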